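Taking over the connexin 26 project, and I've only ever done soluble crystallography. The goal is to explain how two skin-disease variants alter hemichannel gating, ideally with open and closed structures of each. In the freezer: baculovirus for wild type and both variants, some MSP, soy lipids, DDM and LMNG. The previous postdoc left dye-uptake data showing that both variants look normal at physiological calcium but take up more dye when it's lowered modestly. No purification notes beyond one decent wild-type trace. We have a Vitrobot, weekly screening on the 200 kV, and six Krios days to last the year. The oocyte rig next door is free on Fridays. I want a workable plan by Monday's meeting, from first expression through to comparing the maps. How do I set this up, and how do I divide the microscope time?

Run oocyte recordings alongside wild-type purification, and let the physiology choose your freezing conditions. The dye data suggest weakened calcium inhibition, so the most revealing comparison is probably at intermediate calcium.

On Fridays, measure calcium dose responses from about 0.01 to 5 mM at fixed voltage, suppressing endogenous Cx38 with antisense. Meanwhile, retiter the viruses and compare Sf9 harvests at 48 and 72 hours. Solubilize in 1% DDM, affinity purify, and reconstitute into MSP/soy nanodiscs, keeping LMNG as your fallback. Aim for wild-type grids by month three.

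Your main risk is that purified Cx26 docks into dodecameric junction channels. Check early 2D classes, and if docking dominates, consider a docking-deficient background validated in oocytes. Use HEPES at constant pH, since acidification and CO2 both affect gating.

Spend two Krios days on wild type in EGTA and high calcium, two on wild type and the stronger variant at the calcium where they differ most, and one on the second variant there. Reserve the sixth, and only load grids that give good classes at 200 kV.

Classify pooled particles, refine in C6, then use symmetry expansion to examine the N-termini and calcium sites. Compare maps at matched resolution, treating class populations as approximate. Detergent or nanodiscs may shift gating either way, so prepare all three identically and check that their open fractions rank as they do in oocytes, without expecting the values to match. On Monday, promise the matched comparison, with all six structures as a stretch goal.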